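# Planning AlF Signal from Fluorinated Ionic Liquids

When you probe ionic liquids with laser-ablated aluminum and detect AlF by laser-induced fluorescence, you might expect the signal to track exposed fluorine. Instead, anion identity can change it more than tenfold, even between CF₃ groups with similar simulated exposure. Triflate gives 10–15 times less signal than bistriflimide. Tetrafluoroborate roughly matches bistriflimide, with only a third to a sixth of its simulated exposure.

This holds for ethyl- and octyl-methylimidazolium salts at 320 K with 532 nm ablation, at about 42 J/cm² for triflate and at both 11 and 42 J/cm² for tetrafluoroborate. Behavior with other ions, mixtures or temperatures isn't established, so check those too.

The likely but unconfirmed cause is that triflate diverts aluminum into competing reactions or destroys AlF before it escapes. These steps apply either way.

1. **Check the response.** Alternate your liquid with the bistriflimide salt of the same cation at your intended fluence, and compare the integrated AlF signal ratio with the simulated exposure ratio. Check purity if a mismatch is unexpected, but ethyl-methylimidazolium triflate stays weak across independent sources. Plan signal and averaging time from each anion's measured response.

2. **Use high fluence for weak producers.** Going from 11 to 42 J/cm² roughly triples the bistriflimide and tetrafluoroborate signals and makes triflate quantifiable, though still weak. It may cost surface sensitivity.

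3. **Examine sampling depth before interpreting yields.** A measured response does not convert yield into surface exposure, even for a fixed anion. For bistriflimide and tetrafluoroborate, the signal falls by only about 20–40% from ethyl to octyl, while simulated exposure falls by about 70–85%. Their relative yields generally lie closer to bulk fluorine density, possibly because aluminum penetrates the surface. Compare yield ratios at both fluences with two simulated limits: outer-surface exposure and bulk fluorine density. Triflate fits neither and shows no drop with chain length. A shift toward the surface limit at lower fluence suggests some surface sensitivity. Bistriflimide shifts this way, but tetrafluoroborate does not. Such a shift could be coincidental, so confirm any depth claim independently. Low-energy ion scattering does agree with bistriflimide's low-fluence octyl-to-ethyl ratio.

Decide from the first check before committing to a full series. If the signal ratio is near the exposure prediction, that prediction is adequate for planning this pair. If it is far off, plan from the measured ratio.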